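RNA staining is meant to show where a conditional deletion has removed a receptor from the mouse brain. Yet a region can stain almost normally when many of its neurons lack receptor currents. The colour is not proportional to expression, and unaffected cells probably cover for the rest.

Bacterial counts in an immunodeficient mouse are meant to show whether a mutant can colonise. At a generous dose, a poor coloniser can draw level with its parent, probably because the host supports only so many organisms. Each method can return a normal value from a substantially defective system.

Consider a worked case.

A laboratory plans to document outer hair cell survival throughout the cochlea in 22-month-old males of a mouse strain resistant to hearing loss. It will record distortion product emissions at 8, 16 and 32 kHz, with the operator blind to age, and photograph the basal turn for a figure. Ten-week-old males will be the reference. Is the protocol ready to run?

For most of the organ, the only evidence is a pooled signal, which need not fall in step with the units producing it. The emission takes the place of the regional stain, and missing hair cells that of the silent neurons. Survival could be overstated two- to fourfold, although whether the survivors themselves maintain the signal is unknown.

The protocol needs changing. Such mice can retain their emissions with around three quarters of the outer hair cells gone at the 8 kHz place and nearly half at 16 kHz. The base can meanwhile be almost complete, so the photograph would reinforce the error. Prepare the entire spiral of the recorded ears, label actin and myosin VI, and count outer hair cells per 100 micrometres at measured distances from the apex. Express each count against the young mean for that place.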